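One mutation can disable several functions that share parts, leaving the targeted one with all the blame.

In yeast's origin recognition complex, which marks where DNA copying starts, Orc4-R267A is meant to block only ATP hydrolysis. In demanding buffers it also weakens DNA binding, so hydrolysis seems more important than it is.

In the Rev protein of a horse virus, L95D is meant to prevent only self-association. It also misplaces the protein, which must reach the nucleus to export RNA, so even transcripts tolerant of poor self-association go unexported.

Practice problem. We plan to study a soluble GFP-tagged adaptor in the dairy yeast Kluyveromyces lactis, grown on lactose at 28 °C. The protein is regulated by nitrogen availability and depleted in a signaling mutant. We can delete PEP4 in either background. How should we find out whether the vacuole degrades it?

A verdict based on that deletion would also presume a single consequence where several are possible.

| Change | Target | Extra effect |
|---|---|---|
| R267A | Hydrolysis | Weak binding |
| L95D | Self-association | Wrong location |
| pep4Δ | Vacuolar digestion | Possibly altered nutrient signaling |

Rescue could thus exaggerate the vacuole's direct role. In Saccharomyces, pep4Δ can restore a protein with no evident vacuolar entry. In K. lactis this is only a suspicion, so accompany the deletion with these checks.

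- Stain with CMAC to see whether rescued protein is vacuolar.
- Compare mobility with and without phosphatase, since lost phosphorylation suggests an upstream change.
- Require luminal GFP in the mutant retaining Pep4, and a free GFP band near 27 kDa that declines without Pep4.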